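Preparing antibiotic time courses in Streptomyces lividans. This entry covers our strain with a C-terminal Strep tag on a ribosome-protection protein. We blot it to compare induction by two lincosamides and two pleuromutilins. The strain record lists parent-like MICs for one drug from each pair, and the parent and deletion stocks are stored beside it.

Two drugs remain untested, and tagging can impair protection against one analogue alone.

1. Determine parent, tagged and deletion MICs together on all four, because classmates can behave differently.
2. Record parent/tagged and tagged/deletion ratios to separate the tag's cost from surviving protection.
3. Accept partial loss if every MIC clearly exceeds the deletion's, since following induction does not require full activity.
4. Pilot doses from the tagged MICs by growth and blot, because parental doses may halt growth.
5. Compare derived mutants with the tagged strain, since they share its handicap.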